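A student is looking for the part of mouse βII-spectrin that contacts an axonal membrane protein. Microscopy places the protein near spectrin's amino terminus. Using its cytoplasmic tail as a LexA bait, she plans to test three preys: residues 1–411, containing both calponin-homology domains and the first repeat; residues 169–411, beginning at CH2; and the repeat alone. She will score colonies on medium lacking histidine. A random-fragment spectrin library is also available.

**Which prey is missing, and why does it matter?**

She needs 185–411, which removes the first helix of CH2 as well as CH1. That helix can suppress binding at a site well downstream, and deleting it can turn an almost undetectable interaction into a robust one. Both her longer preys keep it. The repeat alone avoids it but loses any site straddling the junction with CH2. Her whole panel could therefore miss a real partner.

She should mark helices on a structure or alignment, note activating cuts in relatives, and build 185–411 alongside 169–411. The latter isolates the helix's effect and accommodates a partner requiring complete CH2. Her third prey can be the junction fragment 231–349, or 1–411 if CH1 binding is plausible.

**How should she compare the preys and locate the site?**

Simple histidine dropout can make weak and strong pairs look the same. She should plate equal inocula over 0–200 mM 3-aminotriazole, with low steps at 1, 2, 5 and 10 mM, and read tolerance as a rank order rather than an affinity.

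She can then let the library refine the boundaries. The largest start and smallest end among positive clones delimit the shared region, which may need flanking residues to work. The outer ends are informative too. If numerous positives all stop short of the same upstream stretch, it may be inhibitory. Matched constructs with and without it distinguish inhibition from a gap in the library.

**What must she check before drawing conclusions?**

She must show that poorly growing preys are expressed. Because an interrupted fold may be sticky, she should also test paralogues truncated equivalently and point mutants of the bait. Even then, masking remains an inference, and yeast binding may not be reproduced by co-immunoprecipitation. Testing a nonbinding bait variant in neurons would address whether the contact has a function.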